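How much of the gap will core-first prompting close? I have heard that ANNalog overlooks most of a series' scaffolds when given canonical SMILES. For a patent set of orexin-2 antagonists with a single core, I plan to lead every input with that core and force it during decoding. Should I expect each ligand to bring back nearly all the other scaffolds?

One molecule can be written as many SMILES, and ANNalog's recall depends on which you supply. With thousands of samples, expect around 5% per input from canonical strings, around 20% from core-first strings, and close to 25% with the core forced. Most scaffolds will still be missed.

The first jump might reflect randomisation rather than core position, whereas forcing helps even when the input is unchanged. Go ahead with both, feed the core tokens in as already generated, draw 5,000 multinomial samples per ligand, and plan on recovering nearly a quarter.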